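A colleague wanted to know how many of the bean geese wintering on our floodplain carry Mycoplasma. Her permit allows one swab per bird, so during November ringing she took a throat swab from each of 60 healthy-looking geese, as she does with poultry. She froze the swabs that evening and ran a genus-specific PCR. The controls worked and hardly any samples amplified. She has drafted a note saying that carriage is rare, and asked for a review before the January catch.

All 60 swabs came from the throat. That suits the airway mycoplasmas of chickens, but goose mycoplasmas such as M. anserisalpingitidis are associated with the cloaca and reproductive tract, in healthy wild birds as well as farmed or sick ones. Throat swabs may miss around nine in ten of the carriers that cloacal swabs would find. Working controls cannot reveal this, because the loss happens before the sample reaches the tube. She should hold the note and do the following in January.

1. Use the one swab on the cloaca. Gently insert a sterile synthetic swab about 1–2 cm into the vent and rotate it against the wall, collecting from the lining rather than just faeces.
2. Put it in PCR-compatible medium, keep it cool, and freeze it that day at −20 °C or below. These handling details are standard practice rather than tested optima.
3. Run the genus-specific 16S rRNA PCR with an internal amplification control, since faeces can inhibit it.
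4. Test positives for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale, using species-specific PCRs.
5. Sequence the 16S product of any positive left unidentified, as it may be an unnamed goose Mycoplasma.
6. Confirm some M. anserisalpingitidis results by partial rpoB sequencing.
7. Report positives divided by birds tested for each host species and swab site, keeping November's throat results separate.

The evidence for this choice is limited and comes mostly from shot birds in one region, so the size of the gap may differ in her live geese. If permitted, she can check by swabbing both sites in fresh hunted carcasses and comparing the numbers positive at only one. Whatever she finds will describe carriage of Mycoplasma DNA, without establishing disease or transmission.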